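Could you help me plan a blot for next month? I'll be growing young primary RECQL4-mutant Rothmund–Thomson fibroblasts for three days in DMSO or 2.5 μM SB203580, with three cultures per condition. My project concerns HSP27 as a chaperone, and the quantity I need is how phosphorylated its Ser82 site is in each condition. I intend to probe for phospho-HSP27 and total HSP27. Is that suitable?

Yes, those are the right antibodies. Phospho-HSP27 causes trouble in these cells when it is used to judge whether SB203580 is working, since it persists at a dose that removes the activated band of the upstream kinase MK2. You are asking about the phosphorylation of HSP27 itself, and an MK2 band shift cannot supply that measurement.

Seed the cultures evenly, match the DMSO concentration, and replace the treatments daily. Harvest while the cells are still dividing, using cold buffer with phosphatase inhibitors. Run both conditions on the same gel and keep each antibody's signal within its linear range.

After subtracting background, divide the Ser82 signal by total HSP27 for every culture, then express those ratios relative to the DMSO average. Take particular care over this normalization, as it keeps a change in protein abundance from passing for a change in phosphorylation.

An unchanged ratio would be a valid finding about HSP27 and would not imply a failed drug. Run the blot as you proposed and report the ratios.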